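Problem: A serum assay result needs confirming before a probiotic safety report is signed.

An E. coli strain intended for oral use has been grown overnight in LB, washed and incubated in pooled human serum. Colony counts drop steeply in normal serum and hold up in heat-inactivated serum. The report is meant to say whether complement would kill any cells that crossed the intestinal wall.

Most people would first repeat the assay with fresh LB cultures. That checks reproducibility but leaves the main risk untested, because serum sensitivity depends on prior growth. A strain killed after LB can multiply in serum after glucose minimal medium, which appears to resemble the gut more closely in this respect.

Grow the strain and its controls in both LB and M9 with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Wash the starters first, omit unnecessary supplements and match growth phase. Do not assume that bile or anaerobic growth makes LB an adequate substitute.

Mix one part washed cells with nine parts normal or heat-inactivated serum, and plate at zero, one and three hours. Divide each count by its starting count. Ratios below one mean killing, and ratios above one mean replication. Report both media and judge safety on the highest survival.

The link to the gut rests on limited mouse evidence. Check it where possible, especially if the media disagree, using uncultured fecal bacteria from germ-free mice colonized with your strain.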